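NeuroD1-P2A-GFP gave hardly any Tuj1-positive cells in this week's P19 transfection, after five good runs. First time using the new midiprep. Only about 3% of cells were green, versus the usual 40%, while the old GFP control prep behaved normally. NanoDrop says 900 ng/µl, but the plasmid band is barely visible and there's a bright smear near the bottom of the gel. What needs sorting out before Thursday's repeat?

Your new midiprep is most likely mostly RNA. That explains the bright low smear and faint plasmid band, and because the NanoDrop counts RNA too, you probably transfected a small fraction of the intended DNA. The usual cause is missing or old RNase A in the resuspension buffer, sometimes made worse by overloading the column. Degraded DNA is the less likely alternative.

To distinguish them today, treat an aliquot with DNase-free RNase A at about 100 µg/ml for 30 minutes at 37°C. Run it beside untreated material and the same nominal amount of your good GFP prep. If the smear disappears, it's RNA. A Qubit dsDNA reading will give you a much more realistic concentration, whereas a respectable 260/280 won't clear the prep. If the smear survives RNase, suspect degraded DNA and discard it.

Either way, I'd make a new prep. Start an overnight culture from a fresh colony with fresh antibiotic, using an endA-negative strain such as DH5α. Add fresh RNase A to the resuspension buffer, stay within the kit's culture volume, lyse for no more than five minutes without vortexing, and do all the washes. Before using it, check for a strong supercoiled band, reasonable agreement between Qubit and NanoDrop, and the expected diagnostic digest.

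If time runs short, use any remaining NeuroD1 prep from the good runs, or a transfection-grade miniprep. You can also RNase-treat and column-purify the current prep, though there may be little plasmid to recover. Simply adding more won't work well, because RNA competes for the transfection reagent.

On Thursday, keep the cells and protocol the same, since the normal GFP control suggests both are fine. Include that control again and look for roughly your usual 40% green at 24 to 48 hours before committing to Tuj1 staining.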